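Biological functions share parts, so removing one often disturbs another. Clip the final residue from a 14-3-3 binding motif and binding seems to vanish in cells. Yet affinity falls only moderately. You have also hindered the kinase that prepares the site.

Or cut out a noncoding locus to learn what it regulates. You may take transcription terminators with it, letting RNA spill into adjacent genes. That spillover possibly shifts their expression, and the locus gets credit for a job it never had.

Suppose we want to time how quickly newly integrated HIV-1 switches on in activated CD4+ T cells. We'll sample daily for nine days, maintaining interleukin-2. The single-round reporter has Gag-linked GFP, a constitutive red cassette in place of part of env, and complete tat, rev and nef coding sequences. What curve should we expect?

Again, we've replaced something that has another duty. As the motif serves a kinase and the locus holds terminators, env houses the tat/rev intron. Despite intact exons, a cassette there can deplete Tat and Rev, limiting transcription and export. Most cells could stay dark through day nine, and we would mistake that plateau for stable latency.

So use a reporter with the cassette past both second exons, and give up Nef. Expect most initially silent cells to light up by about day five. Not all groups find this placement effect, so verify tat/rev RNA against the parent construct after transfection. And since raising the inoculum lowers the silent fraction, compare time courses only at matched total infection.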